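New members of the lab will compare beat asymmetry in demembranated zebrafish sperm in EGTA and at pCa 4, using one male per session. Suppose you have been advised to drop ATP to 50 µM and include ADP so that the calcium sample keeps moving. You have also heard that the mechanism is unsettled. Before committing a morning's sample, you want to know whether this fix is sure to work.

You can rely on it to support beating in both conditions in the buffer below, though not in every cell. Raising ATP above 50 µM accelerates these sperm in EGTA while reducing the share that reactivate. The reduction is larger at pCa 4, where 150–200 µM can halt beating completely. Lowering ATP works whether the culprit is ATP itself or its ratio to ADP.

1. Make a buffer of 30 mM HEPES-NaOH (pH 7.2), 5 mM magnesium sulfate, 1 mM DTT and 50 mM potassium acetate. Use it for all the mixes so that their backgrounds match.
2. Suspend the sperm in 5 µl PBS. Transfer 1 µl into 20 µl of buffer with 0.1 mM EGTA and 0.5% NP-40. The detergent removes the membrane, exposing the axoneme to your solutions.
3. Hold the suspension on ice and finish within one hour of collection to limit deterioration.
4. Prepare buffer with 0.5% NP-40, 50 µM ADP and 50, 100, 150 or 200 µM ATP. The ADP narrows the spread of beat frequencies in EGTA.
5. Make each mix in two versions, one with 0.1 mM EGTA and one with 0.1 mM calcium chloride. An EGTA series alone would hide how badly high ATP performs in calcium.
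6. Add 1 µl of suspension to 10 µl of each mix. Film by phase contrast at 100 frames per second to resolve the beat.
7. Score both the percentage beating and frequency, because a few fast cells can make a poor condition look good. If cells in calcium move at 50 µM ATP but lie still at 200 µM, keep the preparation, as this is expected behavior.
8. Measure asymmetry at a single ATP level that serves both conditions, so that ATP cannot explain the difference. Take the pair with 50 µM ATP and 50 µM ADP as your default, and accept its slower beat.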